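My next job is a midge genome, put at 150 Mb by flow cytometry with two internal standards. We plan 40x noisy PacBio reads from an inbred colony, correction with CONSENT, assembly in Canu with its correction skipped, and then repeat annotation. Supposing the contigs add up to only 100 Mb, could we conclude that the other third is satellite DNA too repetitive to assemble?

The first instinct would be to doubt the size estimate, but cytometry against two standards is unlikely to be that far out. I'm less comfortable about reading biology into a shortfall when part of the software has been swapped. Quality filters are set for the material that normally reaches them. Given something prepared differently, they can quietly drop sound data, and the total shrinks.

Canu would be filtering CONSENT's work here. If it dropped ordinary sequence, I would count that as satellite, exaggerate the repeat content and miss real genes.

On real plant reads of similar depth and genome size, this combination can itself lose a third of the assembly and cut NGA50 around thirtyfold, probably because leftover errors fail the overlap and trimming steps. The evidence is narrow, so in a midge I can only suspect it. Still, it predicts the very shortfall I'd be interpreting, and the satellite conclusion wouldn't stand.

I'll make Canu from raw reads the primary assembly, using the whole real dataset, since a small trial could miss the problem. If the shortcut is at fault, total length and length in contigs over 50 kb should both climb towards 150 Mb. I'll also run miniasm with prior correction and, separately, on raw reads with polishing, because correction can fragment even its assemblies. Success there wouldn't clear the corrected reads for Canu. Only if the gap persists across these pipelines will I pursue satellites, by measuring their share of the raw reads.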